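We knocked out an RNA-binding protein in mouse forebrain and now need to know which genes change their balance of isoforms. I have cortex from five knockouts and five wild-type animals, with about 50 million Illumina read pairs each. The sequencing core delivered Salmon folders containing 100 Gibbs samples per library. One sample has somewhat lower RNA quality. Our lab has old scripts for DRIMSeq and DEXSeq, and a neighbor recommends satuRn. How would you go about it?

I would use edgeR's rewritten diffSplice on counts corrected for assignment uncertainty. At five mice per genotype it should find considerably more than satuRn while keeping false discoveries under control.

1. Update to edgeR 4.6 and limma 3.64 at minimum. Replace any call to diffSpliceDGE.
2. Load the folders with `catch <- catchSalmon(paths)`.
3. Form `catch$counts / catch$annotation$Overdispersion`. This is the key preparation, because isoforms that share most of their sequence have noisier estimates than a negative binomial model expects.
4. Store these values in a DGEList with a GeneID column. Apply filterByExpr and normLibSizes afterward. Looser filtering may add hits, but they will be less dependable.
5. Fit glmQLFit with the design `~ genotype`, using wild type as baseline. If the poorer sample needs downweighting, use voomLmFit with `sample.weights=TRUE`, accepting slightly liberal transcript tests.
6. For the edgeR fit, call `diffSplice(fit, coef=2, geneid="GeneID")`. For the limma fit, omit `coef` here and supply it to topSplice.
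7. List transcripts with topSplice's t-tests. For genes, Simes is better at catching one altered isoform, and the F-test is better at catching several.

If you try the other packages, choose each one's input separately. DEXSeq should get the divided counts, rounded, and be trusted only at gene level. Your neighbor's satuRn should get the original estimates, since division lets more false hits rise in its ranking. The reason is unconfirmed, though unequal divisors do distort the shares and gene totals it models. A nearly empty satuRn list would say little about your protein. I would retire the DRIMSeq script, as division barely reduces its excess false discoveries.

These preferences derive from the diffSplice team's simulations of annotated transcripts, and other labs' experience is mixed. Before trusting the list, compare plots of biological coefficient of variation against abundance with and without division. Look for ambiguous transcripts rejoining the trend and for larger prior degrees of freedom. Finally, make sure the t-test and F-test P-value histograms have no peak except near zero.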